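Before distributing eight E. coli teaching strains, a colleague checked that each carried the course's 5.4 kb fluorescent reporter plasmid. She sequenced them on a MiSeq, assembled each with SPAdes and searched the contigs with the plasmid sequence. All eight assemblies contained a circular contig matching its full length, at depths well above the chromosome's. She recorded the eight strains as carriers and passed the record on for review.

An assembly search needs a second look when it comes back empty. SPAdes can drop a whole plasmid from its contigs and final graph even when the reads contain it, so a claim that a strain lacks a plasmid has to be checked in the reads.

This record makes no such claim. Every strain yielded the complete plasmid, which shows that the assembler kept it in all eight cases. There is no apparent negative for read mapping or plasmidSPAdes to rescue, and the count cannot be an underestimate.

The matches also support the ordinary interpretation. They span the entire reference, so they cannot be explained by a short element shared with the chromosome. Their depth fits a multicopy plasmid and is far from the faint signal expected of trace contamination.

The contig search was sufficient for her question, and the record is approved as written. She should report the plasmid as present in eight of eight strains, file the search results with the stock records and distribute the strains as planned.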